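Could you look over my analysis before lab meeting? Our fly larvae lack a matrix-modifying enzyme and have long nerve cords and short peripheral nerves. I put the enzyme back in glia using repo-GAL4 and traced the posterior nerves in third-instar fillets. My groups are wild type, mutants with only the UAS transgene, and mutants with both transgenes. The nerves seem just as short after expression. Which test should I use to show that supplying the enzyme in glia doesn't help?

A verdict of "doesn't help" could miss a real recovery. Your UAS-only group covers leak, but it lacks repo-GAL4, a lethal insertion in a gene needed for glial differentiation. One copy can shorten mutant nerves further, so your enzyme may have made up that lost length.

1. Raise homozygous mutants with the driver alone (D) beside fresh rescue larvae (R), wild type (W) and your UAS-only group. Match the driver chromosome and reporter between D and R, and dissect only non-Tubby animals.
2. Average the nerves within each larva. Estimate the length regained as R − D, with a confidence interval, and the fraction regained as (R − D)/(W − D).
3. Include plain mutants too. Support for this driver effect is limited, and comparing them with D shows whether your stock has it. Close agreement with a narrow interval would justify a driverless baseline.
4. Confirm any recovery with an independent driver whose expression you have checked, since a partial gain might only undo the harm from repo-GAL4.

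At lab meeting, say that normal nerve length was not restored and that rescue remains undecided.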